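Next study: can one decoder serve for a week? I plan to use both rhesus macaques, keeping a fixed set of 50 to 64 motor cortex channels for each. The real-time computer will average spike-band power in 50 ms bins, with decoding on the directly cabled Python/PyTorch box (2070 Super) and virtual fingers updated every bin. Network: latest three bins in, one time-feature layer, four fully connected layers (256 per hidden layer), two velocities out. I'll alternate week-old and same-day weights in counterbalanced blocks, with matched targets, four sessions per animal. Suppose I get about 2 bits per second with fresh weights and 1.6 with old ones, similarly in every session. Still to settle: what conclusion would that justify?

The first thing that could run out is time within each 50 ms bin. Three bins from at most 64 channels give 192 inputs, and the network has roughly a few hundred thousand weights. A forward pass on a 2070 Super should take around a millisecond, and transferring so little data over a direct cable should add roughly another. Delays would have to be more than ten times greater to threaten the update rate. Old and fresh weights also require identical computation, so timing cannot reasonably explain their difference.

The other comparison is between changes within a session and changes across a week. Motivation and adjustment to a new mapping vary over minutes, and would need to penalise the old weights consistently to produce this result. At matched target difficulty, falling from 2 to 1.6 bits per second means acquisitions take about 25% longer. Counterbalanced blocks share fatigue and switching costs between conditions, making such a bias across all eight sessions unlikely. Drift in channel amplitude, baseline or tuning over several days is part of what the study sets out to measure, and the fixed channel set keeps channel reselection out of the comparison.

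The justified conclusion is that, in these two animals on this task, a week-old decoder still gives useful control and retains about 80% of same-day throughput. Retraining recovers about 0.4 bits per second, a 25% gain over the old weights. One decoder can therefore serve at a week if that cost is acceptable. The result does not identify which neural or electrode changes cause the loss, or establish its course within or beyond the week.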